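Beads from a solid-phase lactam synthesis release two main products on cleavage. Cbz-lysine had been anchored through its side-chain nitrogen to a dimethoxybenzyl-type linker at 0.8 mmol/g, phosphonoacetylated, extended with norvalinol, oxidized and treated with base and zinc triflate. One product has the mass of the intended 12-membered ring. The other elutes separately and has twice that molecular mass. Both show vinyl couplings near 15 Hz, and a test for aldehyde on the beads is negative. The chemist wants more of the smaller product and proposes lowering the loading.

A hasty diagnosis would blame the bulky linker for obstructing olefination and move the anchor. Obstruction is a real concern when a dimethoxybenzyl group occupies the central amide, whose nitrogen is attached to the aldehyde's α-carbon. Closure can then fail, probably for steric reasons, and persistent aldehyde is the warning. Here the linker is on the remote ε-nitrogen, and the aldehyde has reacted. The ordinary reading, competition between neighboring chains, is right.

The remedy follows from how each product forms. A chain closes on itself at a rate k₁C, where C is the effective concentration of reactive chains. Two chains join at a rate k₂C². Dividing gives a monomer-to-dimer formation ratio of k₁/(k₂C). Chains in a swollen bead can reach one another, so reducing the loading reduces C and should favor monomer. Longer reaction cannot help, because the dimer's alkenes do not reopen under these conditions.

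First, prepare the same resin at about a third of the present loading, keeping the attachment site and capping unused sites. Second, repeat the assembly, oxidation and closure unchanged. Third, cleave a sample and assign both peaks by mass. Fourth, measure their ratio by NMR or calibrated chromatography, remembering that each dimer contains two copies of every group.

Expect improvement with a substantial amount of dimer remaining. The equation treats a bead as a uniform solution, and evidence separating loading from resin type is thin, which is why the resin should stay the same for this check.

If dimer still costs too much, work in solution with a 2,4-dimethoxybenzyl group in place of the linker. Adding the aldehyde over two hours, to a final concentration near 5 mM, keeps C much lower.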